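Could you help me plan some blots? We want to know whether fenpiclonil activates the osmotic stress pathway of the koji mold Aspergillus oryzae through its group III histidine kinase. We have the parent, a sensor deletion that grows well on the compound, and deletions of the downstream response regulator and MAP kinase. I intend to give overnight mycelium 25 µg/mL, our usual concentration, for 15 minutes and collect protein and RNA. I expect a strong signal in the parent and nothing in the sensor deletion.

Settle the dose before committing to that prediction. A mutant that resists growth inhibition can still signal when excess drug reaches the pathway by another route. If 25 µg/mL is a large excess, you could see a response and wrongly dismiss the sensor.

1. Grow the parent on a dilution series and estimate the IC90, the concentration that cuts growth by 90%. Express every dose as concentration divided by IC90. If the IC90 were 0.25 µg/mL, your usual dose would be a hundredfold higher. Plate estimates transfer only roughly to broth.

2. Treat the parent and sensor deletion with vehicle and about 1, 10 and 100 times the IC90. This is the most valuable change to your design. With the related compound fludioxonil, a sensor mutant can be silent at the lower two doses and partly induced at the highest.

3. Draw your conclusion from the lowest doses that clearly activate the parent. State the range over which the response needs the sensor.

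4. If the mutant responds at the top dose, test both downstream deletions there. Loss of induction in both would suggest that the extra input enters at or above the response regulator.

5. Measure phosphorylation and target transcripts throughout. Compare each strain with its own vehicle sample and with the untreated parent, because resting phosphorylation can be high even when resting transcripts are normal.

6. Assay growth separately for all four strains. A downstream mutant can lose induction and remain drug-sensitive.

7. Give any unresponsive sensor mutant an osmotic shock. Activation shows that its pathway is still functional.

The evidence for the hundredfold figure is thin, and the bypass mechanism is unknown, so let your own series establish the boundary for fenpiclonil, if there is one. Run it again whenever you change culture age, medium or exposure time.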